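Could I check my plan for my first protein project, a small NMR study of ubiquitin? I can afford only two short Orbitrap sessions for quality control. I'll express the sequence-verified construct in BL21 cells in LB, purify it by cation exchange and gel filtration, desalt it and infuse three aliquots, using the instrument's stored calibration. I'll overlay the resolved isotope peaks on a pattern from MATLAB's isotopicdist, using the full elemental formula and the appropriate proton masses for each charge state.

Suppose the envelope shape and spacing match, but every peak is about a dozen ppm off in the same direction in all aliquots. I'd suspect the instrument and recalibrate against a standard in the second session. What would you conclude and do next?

A dozen ppm is about 0.10 Da on ubiquitin, and few things that could happen to the protein would produce that. Oxidation adds 16 Da, sodium replacing a proton adds 22 Da, and losing the terminal diglycine removes 114 Da. Deamidation adds 0.984 Da, which would displace the envelope by one peak and leave a mismatch of only about 2 ppm. Growth in LB should give essentially natural isotope abundances, and small differences would mainly alter peak heights. With a verified sequence, a different molecule is an unlikely explanation.

Stored calibration can drift this far, so your suspicion is reasonable. However, the three aliquots share both one calibration and one calculated pattern, and their agreement cannot tell you which is displaced. Confusing protons with hydrogen atoms would cost less than 1 ppm, and you have covered that anyway. The formula still passes through a numerical calculation, a sampled mass axis and a conversion to m/z before reaching your overlay. An offset introduced there could preserve shape and spacing while moving every peak. I don't know that isotopicdist or your script does this, but if so, you would spend your last session recalibrating and see the same discrepancy.

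You can separate these possibilities at your desk. Untagged wild-type human ubiquitin, C378H629N105O118S, has a monoisotopic mass of about 8559.617 Da. Its 10+ monoisotopic peak belongs at m/z 856.969, and the peak five isotopes higher, near the top of the envelope, at about 857.470. Your offset would be roughly 0.010 on that scale.

Before booking the second session, calculate the pattern for your exact formula in an independent tool such as enviPat and compare the same isotope peaks. If it agrees with your measurements, correct the MATLAB overlay and keep the session for the NMR sample. If it agrees with MATLAB, recalibrate against the standard and reinfuse as planned.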